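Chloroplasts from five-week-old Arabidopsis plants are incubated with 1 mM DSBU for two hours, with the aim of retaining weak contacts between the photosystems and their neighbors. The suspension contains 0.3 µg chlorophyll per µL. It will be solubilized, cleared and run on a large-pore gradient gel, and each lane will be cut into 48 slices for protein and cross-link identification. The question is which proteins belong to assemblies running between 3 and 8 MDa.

The customary choice is digitonin, but it leaves much of a cross-linked chloroplast undissolved, and the clearing spin discards that material.

To see what follows, let N be the amount of an assembly, E the fraction released, and S the fraction of that which survives intact. Its slice intensity is roughly proportional to N × E × S.

Without cross-links, SDS drives S toward zero, so gentleness pays. With cross-links, S depends less on the detergent, whereas E in digitonin falls as DSBU increases. The detergent should therefore be chosen to raise E. Dodecyl maltoside is insufficient, since it mostly frees species below 2 MDa.

Accordingly, mix the suspension 1:1 with 2% SDS, incubate for 20 minutes at room temperature, and clear it. Bound SDS charges the assemblies, so run them without Coomassie, using 0.1% SDS at the cathode.

The argument predicts that omitting DSBU will remove most heavy signal. Include that lane, because the supporting evidence is modest. The argument says nothing about mobility, so all assigned masses remain apparent.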